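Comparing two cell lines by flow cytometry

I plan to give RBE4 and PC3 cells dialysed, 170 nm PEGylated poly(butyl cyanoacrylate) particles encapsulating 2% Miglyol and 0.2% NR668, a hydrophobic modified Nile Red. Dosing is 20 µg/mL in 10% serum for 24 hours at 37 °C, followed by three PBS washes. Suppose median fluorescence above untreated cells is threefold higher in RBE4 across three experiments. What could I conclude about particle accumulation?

A flow cytometer measures the dye, so the detail to check is whether the dye stays with the particles. Ordinary Nile Red readily leaves such carriers for serum proteins and cell lipids, and can stain cells brightly with little particle uptake. If that happened here, a threefold difference might only mean that RBE4 cells have more lipid to stain.

For that explanation to work, transferred dye would have to supply a large share of the signal. NR668, however, carries extra alkyl chains that make it far less able to pass through water, and Miglyol gives it a favourable oily environment within the particle. The loading is low, and dialysis and washing further reduce loose material. Some dye may be released as internalised polymer degrades over 24 hours, but that dye arrived in particles and should largely remain in the cell, so it still reflects delivery. Leakage is therefore unlikely to account for your result.

You could reasonably conclude that RBE4 cells accumulate more of these particles per cell than PC3 cells at 20 µg/mL over 24 hours in 10% serum. Subtracting each line's untreated signal deals with their different autofluorescence, and agreement across three experiments shows that the difference is reproducible.

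I would report it as "approximately threefold higher cell-associated nanoparticle fluorescence in RBE4, indicating greater accumulation", and show the ratio from each experiment. The threefold figure is an approximate guide to particle amount, since the dye's brightness depends somewhat on its surroundings. It describes the net amount held at 24 hours, including any particles still attached to the surface after washing, and so is a measure of accumulation rather than of the rate of endocytosis.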